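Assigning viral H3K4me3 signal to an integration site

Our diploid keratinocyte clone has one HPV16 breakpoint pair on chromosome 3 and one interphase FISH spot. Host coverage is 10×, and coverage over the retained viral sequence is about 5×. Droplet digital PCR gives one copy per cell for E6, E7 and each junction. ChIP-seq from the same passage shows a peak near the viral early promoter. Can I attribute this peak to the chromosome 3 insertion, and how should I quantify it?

Best answer: Yes, attribute it to that insertion and use ordinary ChIP/input enrichment.

Attribution becomes difficult when a line carries many viral copies. A virus-only tandem array can then go unnoticed beside a mapped virus-host array, and the viral signal averages over both. One breakpoint pair and one spot would not exclude that. Your digital PCR, however, counts one viral copy and one of each junction. Depth agrees, since ploidy × viral depth / host depth is 2 × 5 / 10 = 1. The mapped insertion accounts for the virus present, so there is nothing to apportion by Southern blot or fiber-FISH.

You can proceed as follows.

1. Align ChIP and input reads to a combined human and HPV16 reference, applying the same quality and duplicate filters to both.

2. Call peaks against input, and define the promoter interval within the viral sequence your clone retains.

3. Count fragments in that interval and divide by each library's total mapped fragments. Enrichment is the normalized ChIP count divided by the normalized input count. Input already reflects copy number, so no further copy correction is needed.

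4. Check that the input count is adequate. A single-copy sequence gets half the coverage of a diploid region, so narrow windows can be noisy. Widen the window or sequence more input if necessary.

5. Confirm the peak in biological replicates, and compare it with known active and inactive host promoters.

6. Inspect the junctions if you want to know whether the mark extends into host DNA. Junction-spanning fragments come from the integrated allele, while ordinary flanking reads also include the other chromosome 3.

Report the value as H3K4me3 enrichment at the single-copy chromosome 3 integrant, and give the digital PCR as your evidence for copy number.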